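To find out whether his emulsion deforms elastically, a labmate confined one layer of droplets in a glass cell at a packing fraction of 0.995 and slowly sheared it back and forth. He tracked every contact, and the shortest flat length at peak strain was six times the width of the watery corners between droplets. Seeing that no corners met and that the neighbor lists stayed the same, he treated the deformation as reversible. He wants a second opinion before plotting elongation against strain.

Records like these arise as shear stretches the droplets, lengthening some contacts and shortening others. The packing stores that deformation until a contact disappears and droplets exchange neighbors, which relaxes some of the stretch.

Waiting for the corners to meet can mislead when the strain brings contacts close to an exchange. In a dense, confined emulsion, a flat contact can collapse suddenly while still about one corner width long, even under slow driving and without adhesion. Anyone predicting the onset of exchanges in that range needs to measure the threshold from images.

His shortest contact, however, is six corner widths long at the very peak of the cycle. It stays far above either threshold, and the unchanged neighbor lists agree with that. Calibrating a collapse length would not alter his conclusion, and his movies contain no events to calibrate it with.

His reading is sound. He should plot mean elongation against applied strain, fit the slope as planned, and report reversible deformation over the range he tested.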